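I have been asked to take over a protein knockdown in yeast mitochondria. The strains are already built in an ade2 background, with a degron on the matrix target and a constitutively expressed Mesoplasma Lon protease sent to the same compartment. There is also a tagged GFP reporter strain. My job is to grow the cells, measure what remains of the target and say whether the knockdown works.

My habit would be to harvest healthy log-phase cells from rich medium, but that could make good strains look useless. Having the protease present is not enough in ade2 yeast. Loss only becomes visible as adenine runs out and growth slows, so my main decision is how to grow them.

I will use synthetic medium with 2% glucose and 19 mg/L adenine, start from fresh colonies, and shake at 30°C for 16–18 hours. I must skip the morning dilution. I must also resist adding adenine when the cells turn red, since that color marks the state I need and 50 mg/L is enough to block degradation.

Before harvesting, I will check that the reporter has faded, ignoring vacuolar pigment in the mCherry channel. I need controls lacking the protease or the degron, taken at the same hour, because untagged mitochondrial GFP brightens during induction.

The mechanism is unknown, and the evidence comes mostly from W303 reporters. A parallel culture kept in high adenine will show me whether our strains behave the same way.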